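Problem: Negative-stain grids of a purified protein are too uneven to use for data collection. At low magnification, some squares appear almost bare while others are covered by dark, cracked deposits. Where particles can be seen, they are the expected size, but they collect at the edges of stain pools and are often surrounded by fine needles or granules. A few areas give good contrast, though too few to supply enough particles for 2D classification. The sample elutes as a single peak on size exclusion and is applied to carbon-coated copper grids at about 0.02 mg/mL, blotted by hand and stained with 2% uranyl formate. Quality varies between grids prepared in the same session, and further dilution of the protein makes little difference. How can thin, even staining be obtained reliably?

The likeliest cause is poorly wetting carbon, with the needles suggesting stain precipitation as well.

1. Glow discharge grids for 30 to 60 seconds at about 15 mA and use within 20 minutes. Water should spread rather than bead.
2. Replace any phosphate, which precipitates uranyl salts, with 20 mM HEPES and 150 mM NaCl.
3. Make fresh stain, keep it dark and filter at 0.22 µm.
4. Adsorb 3 µL of sample for 45 seconds, touch to two water drops and two stain drops, and hold on the last for 30 seconds. Never let it dry between steps.
5. Blot from the edge, leaving a thin film, and air dry.

If deposits persist, compare stain-only and buffer-plus-stain grids. Needles on both implicate the stain, and on the second alone, the buffer.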